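On a quick read, I'd have taken a large dendritic cell count in mouse colon at face value. But the usual sorting rule also lets through certain macrophages, which wear dendritic markers and lack the expected macrophage one. Part of the count, and of its apparent behaviour, is theirs.

My other reading concerned a mouse line for deleting genes in brown fat. It turns out to act in a few cells of the brain's choroid plexus as well, something that bulk tests of the obvious organs overlook. Both tools reach beyond their advertised targets once someone looks in a new place.

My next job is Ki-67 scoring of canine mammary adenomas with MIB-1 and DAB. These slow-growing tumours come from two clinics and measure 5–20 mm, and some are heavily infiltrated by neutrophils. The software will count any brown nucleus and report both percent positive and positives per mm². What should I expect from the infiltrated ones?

I too am trusting one identifier among cells I haven't surveyed, and any that share it will be added to my target. The stain is my sorting rule, and neutrophils could be my macrophages. Unstained, they would dilute the percentage. Scoring positive more often than adenoma cells, they would raise it, and any false positives would inflate density.

I suspect inflation, because in canine mast cell tumours granulocytes often stain weakly and nonspecifically. Whether they do so here, I'll learn from overlays of neutrophil-rich fields. If they're faintly brown, I have an option that the colon's extra-marker remedy wouldn't have suggested, which is grading intensity. I'll report strong nuclei per mm², starting below 70 (0 darkest, 255 lightest) and adjusting to leave neutrophils out. I'll retain the paler counts, which include real proliferating cells, and use cytokeratin double labelling to test whether the strong nuclei are epithelial.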